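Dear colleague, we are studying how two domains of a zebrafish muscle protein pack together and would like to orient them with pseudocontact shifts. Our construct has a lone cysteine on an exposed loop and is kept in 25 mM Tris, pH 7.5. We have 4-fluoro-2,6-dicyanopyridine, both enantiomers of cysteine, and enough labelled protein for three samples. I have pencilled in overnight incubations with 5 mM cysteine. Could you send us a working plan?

Dear colleague,

Please raise the cysteine a hundredfold, to **0.5 M, and include 300 mM NaCl**. Both changes matter. Your figure fits related cyanopyridine reactions, but it badly overestimates how readily free cysteine attacks this conjugate. Your present mixture would probably leave the nitriles intact. Even with salt, concentrations under 100 mM tend to yield one of the two additions you need.

**Attach the pyridine.** Start with freshly reduced protein, freed of reductant. React it at 50 µM with 250 µM 4-fluoro-2,6-dicyanopyridine at pH 7.5 and 25 °C overnight.

**Introduce the salt.** Remove unreacted reagent by buffer exchange into 50 mM Tris-HCl with 300 mM NaCl at pH 7.5. Do not use your storage buffer here.

**Build the site.** Hold 50 µM conjugate for 30 minutes at 25 °C in 0.5 M cysteine, 300 mM NaCl and 50 mM Tris-HCl, with 10 mM TCEP to prevent cystine deposits. These are final concentrations, and the mixture must be adjusted to pH 7.5. Run L- and D-cysteine separately to obtain different tensors.

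**Confirm completion.** The intact mass rises by 127 Da on attachment and by 104 Da per condensation, so accept a total of 335 Da. If it stops at 127 or 231 Da, review the NaCl and cysteine concentrations before trying a longer incubation.

**Prepare for NMR.** You can now exchange into low-salt buffer. Include the tag's 6850 M⁻¹ cm⁻¹ in your extinction coefficient at 280 nm, then add roughly 0.6 equivalents of lanthanoid. Ignoring the tag's absorbance leads to excess metal, which can broaden signals or precipitate protein.

As material is scarce, try a small unlabelled aliquot first. The recipe suits a range of proteins, but little is known about how the salt effect varies among them. Should yours need milder treatment, track conversion over time at several levels of both salt and cysteine.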